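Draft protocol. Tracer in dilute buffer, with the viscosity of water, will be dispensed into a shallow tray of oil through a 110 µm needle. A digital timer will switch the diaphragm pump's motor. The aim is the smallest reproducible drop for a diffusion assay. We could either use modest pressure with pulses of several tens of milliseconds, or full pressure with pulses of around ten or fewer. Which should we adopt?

Comments. Thick samples do raise the minimum volume, but this buffer is too watery for that to matter.

The two options would trade evenly only if output began at once and scaled with the drive. When a drive must first grow past a threshold, a strong one tends to get through promptly and reproducibly, while a weak one needs a long run to be trustworthy.

Pump spin-up and the capillary barrier probably create that situation here. The first option would leave you with drops of 45–50 nL, about twice the attainable volume.

Adopt the second, since maximum pressure at 10 ms or less gives the smallest repeatable drops, around 25 nL.

1. Fit the bare needle and set maximum pressure and 10 ms.
2. Photograph five drops beside a scale and calculate V = πd³/6.
3. Repeat with pulses 1–2 ms shorter each time, until failures appear or scatter climbs.
4. Return to the shortest stable pulse and verify it with fresh drops, expecting about 15% standard deviation.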